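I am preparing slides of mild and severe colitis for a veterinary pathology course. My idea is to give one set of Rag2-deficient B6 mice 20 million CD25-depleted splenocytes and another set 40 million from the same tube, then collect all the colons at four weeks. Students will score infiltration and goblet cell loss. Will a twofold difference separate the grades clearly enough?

Your "severe" slides may show normal colon, while the "mild" set may be badly inflamed. Although both injections share one composition, the larger carries around 6 million conventional CD4 cells. At that number, accompanying B cells and residual CD25−Foxp3+ cells allow immune regulation to recover. Give everyone about 20 million splenocytes, adjusted by staining to deliver 3 million CD4+CD25− cells, and try an earlier harvest for milder lesions. This reversal is not widely replicated, so if you retain both doses, grade the sections blind before writing the answer key.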